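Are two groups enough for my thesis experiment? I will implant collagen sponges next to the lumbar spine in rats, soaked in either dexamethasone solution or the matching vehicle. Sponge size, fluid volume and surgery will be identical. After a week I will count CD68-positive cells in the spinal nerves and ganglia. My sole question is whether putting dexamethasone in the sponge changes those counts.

Most people would start by comparing the drug sponge directly with the vehicle sponge, and here that is exactly right.

A third group becomes necessary when you want to explain why macrophages are elevated in both implanted groups. Collagen soaked in buffer brings more macrophages to rat ganglia and spinal nerves than surgery by itself, so blaming a shared rise on the operation requires operated rats without a sponge. You are making no claim about the operation or the carrier. Both are common to your groups, leaving dexamethasone as the only systematic difference.

Assign the rats at random and intersperse the treatments across surgery days. At day 7, take evenly spaced sections from the same spinal levels and count positive cells per tissue area without knowing the treatment. Average within each rat, keeping nerve and ganglion separate. Then report the drug-minus-vehicle difference and its confidence interval as the effect of adding dexamethasone to this sponge. Go ahead with your two groups.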